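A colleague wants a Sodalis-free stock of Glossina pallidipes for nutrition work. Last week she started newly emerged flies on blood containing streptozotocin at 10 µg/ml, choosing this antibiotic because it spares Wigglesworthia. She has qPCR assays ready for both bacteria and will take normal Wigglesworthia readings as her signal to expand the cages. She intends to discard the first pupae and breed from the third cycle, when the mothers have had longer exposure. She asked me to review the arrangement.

She may never get a third cycle. In G. morsitans morsitans, 2.5–20 µg/ml atrophies the ovaries and ends deposition after the first cycle while Wigglesworthia stays normal, so her assay would give false reassurance. Feeding 0.5 µg/ml at every meal from emergence preserves fecundity and yields Sodalis-free offspring. Because those doses are unverified in G. pallidipes, she should keep every pupa and pilot fresh flies around 0.5 µg/ml. She should choose the lowest dose that clears offspring while larvae per surviving female match untreated controls through at least two cycles.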